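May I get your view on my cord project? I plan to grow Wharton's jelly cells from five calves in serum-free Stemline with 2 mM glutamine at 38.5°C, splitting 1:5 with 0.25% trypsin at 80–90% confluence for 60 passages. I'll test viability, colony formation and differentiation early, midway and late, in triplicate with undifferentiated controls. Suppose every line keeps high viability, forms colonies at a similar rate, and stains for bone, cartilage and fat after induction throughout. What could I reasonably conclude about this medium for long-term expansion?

Sixty 1:5 splits amount to roughly 140 population doublings, which is a demanding test of a medium. The temperature is physiological for cattle, and the assays address survival, clonal growth and differentiation separately.

One concern is that so much growth could select a fast-growing or spontaneously immortalised subpopulation. Some selection is likely over this span, and abnormal cells can still form colonies and differentiate. To explain away the result, however, variants would have to rescue all five otherwise failing lines without an evident crisis or change in colony formation. That is less likely than sustained support by the medium. Selection does limit any claim that the late cells are genetically unchanged.

Another concern is that 0.25% trypsin has no serum to quench it. Carryover could impair attachment, so an inhibitor or thorough wash is sensible, but serious cumulative damage would show up as poor growth, viability or colony formation. The supposed results argue against it.

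The reasonable conclusion is that serum-free Stemline with glutamine, under these conditions, supports expansion of bovine Wharton's jelly cells for 60 passages while preserving viability, colony formation and inducible bone, cartilage and fat staining, provided the undifferentiated controls are negative. This applies to the cultures as populations and shows retained differentiation ability, without proving identical potency. Superiority to other media would need a direct comparison, and claims of genetic stability or suitability for transplantation would need karyotyping and further safety testing.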